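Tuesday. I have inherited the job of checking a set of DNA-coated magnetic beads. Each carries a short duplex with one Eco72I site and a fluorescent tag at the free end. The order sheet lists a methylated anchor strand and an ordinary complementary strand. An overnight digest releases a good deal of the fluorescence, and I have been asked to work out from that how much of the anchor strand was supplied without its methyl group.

The complementary strand is unmodified, so even perfect material is only hemimethylated. I should expect cutting. Eco72I cleaves very roughly half of such DNA in 16 hours at 37 °C with 1.8 units per pmol, whichever strand has the methyl group. Near-complete resistance takes both. I can't argue that the enzyme excess was modest, or that the methyl group sits by the cleaved bond, and then blame the supplier.

I need beads bearing trusted duplexes in four states: unmethylated, anchor-methylated, complement-methylated and doubly methylated. I'll match loading, dose and time, and require complete cleavage of the first with almost none of the last. The anchor-methylated beads give me h, the fraction cut in good material. I must measure it, because a rough figure for free duplexes may not hold on a surface.

If N is the fraction lacking the methyl group, my cut fraction is C = N + h(1 − N), so N = (C − h)/(1 − h). If C matches h within error, the release gives me no evidence of a faulty batch.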